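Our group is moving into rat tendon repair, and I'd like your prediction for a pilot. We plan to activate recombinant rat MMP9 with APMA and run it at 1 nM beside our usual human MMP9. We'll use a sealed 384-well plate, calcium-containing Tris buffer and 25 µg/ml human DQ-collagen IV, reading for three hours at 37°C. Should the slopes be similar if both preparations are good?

You would be carrying an assay over to another animal's enzyme on the strength of a shared name. That name doesn't guarantee a shared set of substrates, and where the sets differ, a sound preparation can read as weak or inactive.

Your human enzyme should give a rising trace. I can't predict the rat trace, but I have a reason for suspicion. Mouse MMP9 at 1 nM reportedly gives no detectable digestion of this same collagen, though it cuts gelatin and peptide. The evidence is thin and the mechanism unknown, so the rat enzyme may or may not follow suit. If it does, you would underestimate your preparation and perhaps throw it away.

Validate the rat pairing separately. Alongside the collagen, run both enzymes on 25 µg/ml DQ-gelatin for 30 minutes with no-enzyme blanks. Start the human enzyme at 0.25 nM and try a rat dilution series around 1 nM. If rat MMP9 cleaves gelatin but not a collagen lot that the human enzyme digests, the failure lies in that combination. If it cleaves neither, check its activation and quality.

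Human and mouse MMP9 already can't be assumed interchangeable on human DQ-collagen IV, so give the rat enzyme the same treatment. Compare preparations on gelatin or a peptide that both demonstrably cleave, using blank-corrected slope divided by concentration within the proportional range.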